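On ice, the small macrophages of a mouse's abdomen display less of the fat transporter CD36 than their large neighbours. At body temperature, they nevertheless take up more fatty acid. One possible explanation is a reserve of transporter inside the cell, where a surface stain cannot reach.

Brain immune cells pose a related puzzle. Injured mitochondria leak cytochrome c, which researchers measure in the surrounding cytosol. But the protein probably moves on, leaving the cell in tiny vesicles, and cell lines can be ranked backwards as a result.

Both assays inspect one location while their target can be in another. Molecular shapes can hide things just as locations do.

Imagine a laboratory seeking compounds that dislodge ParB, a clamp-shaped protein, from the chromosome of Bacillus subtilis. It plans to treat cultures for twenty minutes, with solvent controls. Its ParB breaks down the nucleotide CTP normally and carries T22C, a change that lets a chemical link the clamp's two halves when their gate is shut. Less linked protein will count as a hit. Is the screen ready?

This test also recognises only one of the forms that its target moves between. If molecules spend little time in that form, most go uncounted. Shut clamps are the counterpart of surface transporter or cytosolic protein, and open clamps are the unseen remainder. Even untreated chromosomes could look empty, so useful compounds would be missed.

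For ParB, this is more than an analogy. The linked form is barely detectable in these cells, leaving almost no signal to lose. Much of the chromosome's ParB apparently has its gate open, presumably because CTP breakdown outpaces closing. The E78Q mutation blocks breakdown and boosts the signal, but those clamps shut largely without their DNA loading sites, called parS.

The laboratory should keep the normal enzyme, capture it with antibodies and quantify the attached DNA by PCR. It should compare recovery with input at parS, nearby and far away, using cells without parS as the baseline, and confirm hits by imaging fluorescent ParB foci.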